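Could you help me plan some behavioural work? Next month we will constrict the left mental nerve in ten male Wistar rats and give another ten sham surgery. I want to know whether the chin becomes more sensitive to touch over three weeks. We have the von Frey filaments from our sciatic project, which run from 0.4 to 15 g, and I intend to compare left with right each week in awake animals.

Get stronger filaments first: 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Rats investigate anything nearing the face, so you will test them while they eat, when thresholds average about 16–32 g, beyond your kit.

Spend about 12 days teaching them to rear and nibble a sweet biscuit continuously from your fingers, removing it whenever they snatch. Then take three baselines. With ethical approval, fast them overnight, test in the home cage and feed afterwards. Skip the first postoperative day.

Start at 8 g, off the midline. Step down after a flinch or fast withdrawal and up otherwise, collecting six responses around threshold per side. Threshold is 10^(X + 0.20k) grams, where X is log10 of the final force and k comes from Dixon's table.

Do not rely on left versus right. The uninjured side's threshold can roughly double, making an unchanged left side look hypersensitive. Compare each side with its own baseline and with shams. This guidance rests on one laboratory's experience, so confirm that your baselines fall within range.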